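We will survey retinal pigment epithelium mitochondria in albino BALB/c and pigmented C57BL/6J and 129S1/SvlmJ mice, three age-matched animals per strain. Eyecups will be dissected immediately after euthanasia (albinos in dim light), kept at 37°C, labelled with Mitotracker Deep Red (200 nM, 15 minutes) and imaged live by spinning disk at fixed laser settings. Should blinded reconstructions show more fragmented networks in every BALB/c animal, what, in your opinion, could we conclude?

If this result proved misleading despite blinding, I would look first at the light reaching the mitochondria. Fixed laser settings do not give equal doses, because melanin shields pigmented cells, and illuminated Mitotracker can damage mitochondria. However, melanin absorbs less in the far red, spinning disk imaging is fairly gentle, and fission generally takes tens of seconds to minutes. A single brief stack of a fresh field is unlikely to create the difference, and comparing the first stack with a repeat would reveal any drift.

Melanin could also affect the reconstruction. Granules obscure stretches of tubule and weaken the signal, making continuous networks look broken. That would mainly make the pigmented strains appear more fragmented, which works against your supposed result. Blur would have to merge separate mitochondria extensively in both pigmented strains to reverse this, and that should be apparent in the raw images.

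The remaining step is dissection, since only the albinos are handled in dim light and ischaemia or tearing can fragment mitochondria quickly. Dim light should protect them from photic stress, and with immediate dissection, warm tissue and short labelling, I would not expect a small handling difference to affect every animal. Recording dissection times and imaging intact regions would be enough to check.

You could reasonably conclude that, under these conditions, BALB/c retinal pigment epithelium has more fragmented mitochondrial networks than that of the two pigmented strains, with the mouse as the unit and three per strain making it a preliminary survey. It would not establish that albinism is the cause, since BALB/c differs at many other loci, or that the mitochondria are dysfunctional. Comparing C57BL/6J with its coisogenic tyrosinase-deficient albino line, under identical lighting, would test the role of pigmentation.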